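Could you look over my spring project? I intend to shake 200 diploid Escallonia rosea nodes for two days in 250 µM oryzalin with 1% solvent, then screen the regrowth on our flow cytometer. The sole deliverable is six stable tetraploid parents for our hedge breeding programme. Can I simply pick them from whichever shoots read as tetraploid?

Yes, you can. Shaken E. rosea nodes give an occasional polyploid even without oryzalin, so anyone claiming that the drug produced a certain yield needs a matched solvent-only group. Your deliverable is six parents, and their usefulness doesn't depend on what doubled them.

Treat all 200 nodes, screen the survivors' shoots and set the mixoploids aside. Root more than six tetraploids if you have them, to cover losses. Retest fresh growth after propagation and again once the plants are established, then take the best six that remain tetraploid into your crosses.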